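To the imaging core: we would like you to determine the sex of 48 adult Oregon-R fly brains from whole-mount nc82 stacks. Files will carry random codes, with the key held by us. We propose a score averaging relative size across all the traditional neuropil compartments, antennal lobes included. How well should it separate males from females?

Thank you for the request. Observer bias would be most people's concern, but your coding takes care of that.

Our reservation is the averaging. Giving equal weight to measures that differ and measures that don't makes a sharp contrast look faint. Perception researchers meet this when a rubber hand of the wrong side reduces the feeling of owning it but leaves illusory touch largely intact. A combined questionnaire score can miss the change.

Your score would blur things twice, first within compartments and then across them, because the most dimorphic tissue ignores their borders. Expect overlapping scores and a false impression that these brains are hard to sex.

We suggest reading the unregistered slices directly. Males have a conspicuously larger ring encircling the mushroom body peduncle, arch spanning the dorsal protocerebrum, and lateral junction joining them. We would check these first, then the pars intercerebralis region, and consult DA1 only for corroboration. Please send separate labelled brains for training and a coded set for validation. With good preparations, accuracy should approach 100%.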